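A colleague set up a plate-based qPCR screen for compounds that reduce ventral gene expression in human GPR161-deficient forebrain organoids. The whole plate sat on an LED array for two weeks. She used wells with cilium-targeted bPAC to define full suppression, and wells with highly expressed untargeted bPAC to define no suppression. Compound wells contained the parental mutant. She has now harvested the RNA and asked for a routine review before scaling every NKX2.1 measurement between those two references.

Each well's NKX2.1 signal reflects how much ventral tissue formed during two weeks of signalling. Throughout that time, untargeted bPAC was making cAMP, and lasting cAMP elevation dorsalises this mutant whether supplied by forskolin or by bPAC inside or outside cilia. Both references may therefore be suppressed, shrinking the assay window and distorting every score. Define no suppression with illuminated, vehicle-treated parental wells instead. Classify untargeted bPAC as an active treatment unless it proves inert at this expression and exposure. Published evidence is sparse, so check it against dark wells of the same line.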